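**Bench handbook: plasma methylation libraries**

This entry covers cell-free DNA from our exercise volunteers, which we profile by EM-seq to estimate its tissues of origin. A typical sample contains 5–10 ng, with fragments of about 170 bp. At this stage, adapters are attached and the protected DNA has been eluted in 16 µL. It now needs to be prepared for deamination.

1. Denature as usual, with 4 µL formamide at 85 °C for 10 minutes. The alternative of 67% formamide at 80 °C is meant for scarce, multi-kilobase fragments, whose length probably exposes them to heat breakage. At 170 bp that risk is small, and switching has no demonstrated benefit.
2. Move the tube directly to ice, because APOBEC needs the strands to stay apart.
3. Add the deamination reagents to 100 µL and follow the kit, since its conditions suit short inserts.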